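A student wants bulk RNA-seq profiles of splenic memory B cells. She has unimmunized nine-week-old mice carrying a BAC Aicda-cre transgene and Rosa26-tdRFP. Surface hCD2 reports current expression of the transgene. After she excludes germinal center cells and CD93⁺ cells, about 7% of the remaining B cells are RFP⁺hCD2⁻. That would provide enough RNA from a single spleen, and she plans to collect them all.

**1. These mice are young and unimmunized, with a sensitive reporter. Why does that matter?**

They have little memory, but weak Aicda expression during B-cell development can switch RFP on permanently without detectable hCD2. Most of her cells could therefore be naive. Removing CD93⁺ cells leaves their labeled mature descendants behind.

**2. How can she estimate that contribution?**

In each mouse, she should divide the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. Assuming stable labeling and equal survival, this approximates the share due to development. If T2 labeling approaches her 7%, RFP barely selects for memory. Laboratories report differing backgrounds, so she needs her own measurement, which Cre-negative mice cannot supply.

**3. What should she collect?**

She should sort IgM⁻IgD⁻ cells, preferably IgG⁺ or IgA⁺, from within her gate, pooling spleens if necessary. This sacrifices unswitched memory but keeps naive RNA from dominating. She can confirm enrichment by comparing the fraction of mutated JH4 intron sequences with those of unlabeled naive and germinal center cells.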